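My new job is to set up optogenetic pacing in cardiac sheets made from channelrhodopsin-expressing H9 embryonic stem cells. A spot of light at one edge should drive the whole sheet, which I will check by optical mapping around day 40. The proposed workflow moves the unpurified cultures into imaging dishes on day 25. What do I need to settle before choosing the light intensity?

I need to settle the transfer date. Unpurified cardiomyocytes from the iPSC line m34Sk3 conduct slowly and patchily when replated on day 21 or later, but evenly when replated by day 18. H9 might behave similarly, and I could then blame missed beats on weak light.

I will replate sister wells on days 15 and 25 at equal viable density, then map both beside undissociated wells on day 40. Day 25 stays only if those sheets conduct uniformly and match the early ones for speed. Otherwise, I will seed by day 18 and age them in the imaging dishes.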